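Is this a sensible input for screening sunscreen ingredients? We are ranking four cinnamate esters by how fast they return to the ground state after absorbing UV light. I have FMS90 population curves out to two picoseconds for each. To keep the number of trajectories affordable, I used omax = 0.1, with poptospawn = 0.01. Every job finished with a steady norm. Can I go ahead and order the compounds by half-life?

Rerun all four esters with omax between 0.4 and 0.6 before ranking them. At 0.1, a child is discarded unless, after back-propagation to the start of spawning mode, its absolute overlap with every existing function is below 0.1. That can remove functions needed to carry population to the ground state. Half-lives may then be too long, possibly by different amounts for different esters. The norm stays steady even when spawns are missing.

Don't compensate by jumping to 0.9. The same setting is also the minimum parent-child overlap at the spawning point, so high values can block transfer too.

Use 0.5 for production, and repeat identical initial conditions at 0.4 and 0.6. This window rests on limited evidence, so check that your ranking survives across it. If it changes, tally accepted spawns and see which condition rejects the others.

Also examine csthresh, which can matter more than omax. Plot coupling magnitudes from a few pilots run with a low threshold, and set it to catch the beginning of each peak.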